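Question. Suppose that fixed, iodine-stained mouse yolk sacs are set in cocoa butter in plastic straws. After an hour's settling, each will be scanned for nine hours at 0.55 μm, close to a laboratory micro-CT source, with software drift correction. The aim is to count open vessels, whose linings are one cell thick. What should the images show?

Model answer. The arrangement exposes an easily deformed sample to a nearby warm object for hours. When measuring also heats, structures may change as they are recorded. Settling does not interrupt that heating, and software corrects only the drift.

Thin layers in chick embryos can blur and collapse in such scans, probably owing to radiant heat. We should suspect the same of these vessel linings, which would make the count of open vessels too low.

The background should be smooth, since cocoa butter's crystallinity does not show at this resolution. For the best chance of equally clean linings, wrap the straw in a few layers of heat-reflecting Mylar, secured outside the field with room to rotate. Test this on a spare sac, scanning it wrapped before unwrapped, as damage may last. Sharper walls in the wrapped scan would support shielding the rest.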